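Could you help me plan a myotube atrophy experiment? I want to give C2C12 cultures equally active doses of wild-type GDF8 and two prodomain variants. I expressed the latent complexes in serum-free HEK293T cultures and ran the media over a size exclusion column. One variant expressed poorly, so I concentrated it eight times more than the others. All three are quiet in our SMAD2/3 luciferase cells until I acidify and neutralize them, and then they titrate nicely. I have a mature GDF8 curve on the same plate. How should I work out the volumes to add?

The usual approach is to read each stock off the curve and dilute to match, but that credits GDF8 with everything the reporter detects. Host proteins survive size exclusion, and acid may activate some, with latent TGFβ a plausible but unproven candidate. Such a contaminant would also be quiet beforehand and titrate nicely afterward. Your concentrated variant is most at risk of delivering too little GDF8.

Set your doses from the activity blocked by GASP1, which is selective for GDF8 and GDF11.

1. Purify empty-vector medium identically, pooling the same fractions. Match starting volumes and concentration factors, which means making a separate, more concentrated mock for the weak variant.
2. Hold stocks, mocks and buffer at pH 2.5 for one hour, then neutralize. Save untreated portions.
3. Assay everything at several non-saturating dilutions, with and without 100 nM GASP1. Verify that it silences a comparable dose of mature GDF8.
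4. Convert each response to GDF8 equivalents first, since the curve is nonlinear. Then calculate (equivalents without GASP1 − equivalents with GASP1) × dilution factor.
5. Check that dilutions agree and that standard spiked into activated mock is recovered, because the subtraction assumes that activities add.
6. Compare each stock's resistant signal with its activated mock, which should be similar. An active mock beside inactive buffer implicates the medium. If background dominates, purify further before dosing, since that material would reach your myotubes too.
7. Confirm without acid by putting latent stocks on reporter cells transfected a day earlier with the activating protease TLL2. Include mock, GASP1 and cells lacking TLL2. Look for a TLL2-dependent signal that GASP1 blocks, allowing for a different activation efficiency.

The volume to add is target activity × final culture volume ÷ the stock's GASP1-sensitive activity. Record doses as mature GDF8 equivalents. They do not give the mass released, because active ligand can stay bound to its prodomain.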